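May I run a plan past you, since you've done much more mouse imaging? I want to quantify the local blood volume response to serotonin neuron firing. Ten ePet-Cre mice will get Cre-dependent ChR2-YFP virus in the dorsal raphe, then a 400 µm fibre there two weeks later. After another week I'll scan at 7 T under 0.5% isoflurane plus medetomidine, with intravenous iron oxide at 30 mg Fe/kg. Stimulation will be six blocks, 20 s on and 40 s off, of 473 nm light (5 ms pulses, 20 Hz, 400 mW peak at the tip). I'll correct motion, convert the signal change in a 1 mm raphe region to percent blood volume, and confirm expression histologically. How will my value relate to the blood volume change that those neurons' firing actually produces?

At first sight, your value should track the evoked response, since expression is selective and iron oxide makes the signal mainly reflect blood volume. But that is a lot of light. With a 10% duty cycle, 400 mW peak averages 40 mW for 20 s, delivered straight into the region you're measuring. As a rough estimate, I'd expect several degrees of warming near the tip.

That is enough to change vessel tone, local firing and the MR signal itself, and intense blue light can also dilate vessels without any opsin. These effects follow your stimulation blocks, so averaging and motion correction will preserve them, and they could rival or exceed the real response.

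I'd drop to roughly 5 to 10 mW peak, confirm that this still drives the cells, and scan YFP-only mice with identical settings. At the planned power, your number will mix the neuronal response with a substantial light and heat artefact, and I wouldn't trust its size or even its sign.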